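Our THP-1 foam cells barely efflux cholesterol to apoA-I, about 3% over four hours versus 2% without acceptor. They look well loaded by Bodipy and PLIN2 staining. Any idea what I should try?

My best bet is too little ABCA1, which apoA-I needs and which loading alone may not induce strongly in THP-1 cells. Try 1 µM T0901317 or GW3965 overnight in medium with 0.2% fatty acid-free BSA, then efflux to 10 to 20 µg/mL apoA-I. The cAMP treatment used for J774 cells works poorly here.

There are three other causes worth considering:

- Your label may be trapped as ester, since droplets release cholesterol slowly. Include an ACAT inhibitor (2 µg/mL Sandoz 58-035) from labelling onwards, or extend efflux to 24 hours if droplet mobilisation is what you're studying.
- The apoA-I may be aggregated or oxidised. Try a fresh lot and avoid refreezing it.
- The stores may be largely triglyceride, which Bodipy and PLIN2 also reveal. Measure esters and, if they are low, load with 50 µg/mL acetylated LDL for 48 hours.

To separate these, run one plate with and without agonist, comparing no acceptor, old apoA-I, fresh apoA-I and 50 µg/mL HDL. Blot parallel wells for ABCA1 without boiling the lysate, as it aggregates. Rescue by agonist implicates ABCA1, rescue by fresh protein implicates your stock, and poor efflux even to HDL suggests trapped label.

Spin the medium before counting, because floating cells inflate the background. If efflux stays flat, check your reagents on cAMP-treated J774 cells. If those work, the lipid may be stuck in endolysosomes, especially after oxidised or aggregated LDL. PLIN2 can appear to ring such deposits too, though it may not in THP-1 cells, so check for LAMP-2 rings around the Bodipy.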